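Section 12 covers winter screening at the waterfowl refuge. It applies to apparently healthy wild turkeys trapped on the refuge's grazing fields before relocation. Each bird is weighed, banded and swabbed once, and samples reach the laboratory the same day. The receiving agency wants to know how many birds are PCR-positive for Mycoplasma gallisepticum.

Airway swabbing is customary, but it misses most carriers among healthy wild geese, whose mycoplasmas favour the cloaca. These birds are turkeys, so follow the custom.

1. Swab the trachea or choanal cleft, because M. gallisepticum colonises turkey airways.
2. Chill the swab in PCR-compatible medium and freeze it that day at −20 °C or below to preserve DNA.
3. Run the species-specific PCR with an internal control to reveal inhibition.
4. Record positives over birds tested, naming host and site, because detection depends on both.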